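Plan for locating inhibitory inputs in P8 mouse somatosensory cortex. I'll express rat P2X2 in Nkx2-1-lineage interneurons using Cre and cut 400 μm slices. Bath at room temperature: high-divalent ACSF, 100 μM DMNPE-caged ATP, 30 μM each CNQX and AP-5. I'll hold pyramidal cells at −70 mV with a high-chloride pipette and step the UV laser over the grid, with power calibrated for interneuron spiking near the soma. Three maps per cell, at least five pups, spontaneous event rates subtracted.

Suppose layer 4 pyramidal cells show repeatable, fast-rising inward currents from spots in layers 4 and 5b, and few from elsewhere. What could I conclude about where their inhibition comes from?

Let's start with the size of the signal. High internal chloride puts its reversal near 0 mV, giving about 70 mV of driving force. A GABA synapse of roughly 0.5 to 1 nS then yields 35 to 70 pA inward, rising within a few milliseconds. With glutamate receptors blocked and high divalents limiting recruitment, that fits direct input from a stimulated interneuron.

Could native ATP receptors give us the same thing? From 100 µM cage, we release perhaps a few to a few tens of micromolar ATP. That drives overexpressed P2X2, but is far below the hundreds of micromolar or more needed by P2X7, especially in high divalents. Other native P2X currents in cortical neurons are generally small. A direct current would also follow photorelease over roughly tens of milliseconds and cluster on the recorded cell's own processes, explaining neither fast events nor a separate layer 5b source. Native P2Y receptors can excite some interneurons, but they would have to produce repeatable, time-locked spikes after a brief local pulse. Slow, scattered activity is likelier. Cre-negative slices and gabazine would be simple confirmations.

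Next we can ask whether ATP spreads or the response runs out. At roughly 300 µm²/s, ATP diffuses about 10 to 15 µm in 100 ms, while the intervening layer 5a is of the order of 100 µm thick. Diffusion therefore cannot turn one source into two. Each flash consumes a tiny fraction of the bath's cage, and P2X2 desensitises over seconds, so brief, spaced flashes should remain effective. Your calibration near the soma also limits misplacement through dendritic activation.

We could reasonably conclude that P8 layer 4 pyramidal cells receive GABAergic input from Nkx2-1-lineage interneurons with somata in layer 4 and layer 5b, so they have both local and translaminar sources. The map does not sample other interneuron lineages, and quiet regions may include connections cut during slicing. It also does not show whether these inputs hyperpolarise intact cells at this age.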